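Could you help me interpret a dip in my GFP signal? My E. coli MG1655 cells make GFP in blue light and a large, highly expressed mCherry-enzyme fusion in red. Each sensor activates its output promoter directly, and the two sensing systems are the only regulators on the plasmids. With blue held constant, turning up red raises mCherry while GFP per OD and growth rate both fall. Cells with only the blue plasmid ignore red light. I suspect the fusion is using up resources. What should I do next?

Resource competition is the sensible reading, and you can pursue it in the usual way.

I would hesitate if either circuit used a λ cI inverter. Such a circuit makes the most repressor while its output is off, which can depress a neighboring reporter in the very condition you would use as a baseline. Your sensors drive their promoters directly, however, so there is no cI to track and no inverter to remove.

Keep blue fixed and run a red dose series, including zero, in biological replicates. Subtract backgrounds, divide fluorescence by OD, and compare cultures at a similar growth stage. Divide each GFP value by the value without red, then plot that fraction and growth rate against mCherry. Burden predicts that both decline as the fusion accumulates.

To confirm it, delete the fusion gene while keeping the red sensor. The dip should largely disappear. Then weaken the fusion's ribosome binding site or reduce the red dose until you get enough enzyme at a cost to GFP that you can accept.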